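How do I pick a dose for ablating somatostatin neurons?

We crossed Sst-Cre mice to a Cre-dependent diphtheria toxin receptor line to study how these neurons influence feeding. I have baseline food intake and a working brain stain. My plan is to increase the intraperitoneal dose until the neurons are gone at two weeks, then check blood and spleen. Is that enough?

Best answer: No, because peripheral cells may die before your neurons respond. In Tmem119-Cre, Cx3cr1-LSL-DTR mice, lung interstitial macrophages express both drivers and disappear at roughly a tenth of the dose that reduces microglia. Your ratio needs its own measurement.

Choose tissues by checking Sst and the receptor's promoter across the body. Pancreatic islets, stomach and intestine all make somatostatin. Include doses well below the brain-effective one, plus toxin-treated receptor-negative littermates, and count cells in those organs and brain on days 1, 3, 7 and 14. Late sampling alone can miss populations that recover.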